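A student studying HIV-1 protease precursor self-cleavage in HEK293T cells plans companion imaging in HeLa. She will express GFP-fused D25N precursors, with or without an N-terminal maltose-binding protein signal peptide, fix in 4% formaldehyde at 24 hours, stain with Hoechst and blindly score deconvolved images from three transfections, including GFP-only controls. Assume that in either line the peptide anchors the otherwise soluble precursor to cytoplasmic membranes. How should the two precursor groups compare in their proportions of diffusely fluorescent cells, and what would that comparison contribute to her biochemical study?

If your images ended up misleading you despite a good GFP-only control, I would look first at the step from HeLa to HEK293T. Different processing could release GFP from its anchor in one line, and GFP alone would never reveal that. However, D25N removes the catalytic aspartate, so these precursors cannot cleave themselves in either line. Host proteases would have to liberate a large share of the GFP to make anchored cells look diffuse, and there is no particular reason to expect that. With anchoring assumed in both lines, this concern is small.

The other step that control cannot test is recognizing a membrane pattern, since fine, widespread membranes can look fairly uniform in a very bright cell. That would have to happen in most expressing cells to erase the contrast. In flat HeLa cells, formaldehyde fixation and deconvolution should readily distinguish reticular, punctate or perinuclear fluorescence from a smooth cytosolic fill.

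You should therefore see a much smaller proportion of diffusely fluorescent cells with the signal peptide. Without it, most cells should be diffuse, broadly like GFP alone, although nuclear signal may differ. This would support the idea that the peptide changes the precursor's location independently of protease activity, making membrane association a plausible explanation for any self-cleavage difference you find in HEK293T. The images would not measure cleavage or establish that relocation causes such a difference, since the peptide could also affect precursor conformation.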